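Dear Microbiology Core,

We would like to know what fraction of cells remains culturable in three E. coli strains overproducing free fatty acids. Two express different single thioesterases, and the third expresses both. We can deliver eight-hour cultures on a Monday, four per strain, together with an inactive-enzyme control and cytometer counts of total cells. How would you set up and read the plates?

Dear colleagues,

Your request involves an outcome that takes time to become visible, in samples that may not keep the same pace. Read too soon, such an assay reports "not yet" as "never". Pharmacologists see this with the DNA-damaging drug illudin S. A sensitive mutant looks almost unaffected just after treatment, because its DNA copying takes hours to slow, probably while the drug is being activated.

For you, the awaited event is a colony. Our standard next-morning count would miss survivors that restart late, and could make your most tolerant strain look like your worst.

Fatty acid producers can continue to form colonies for about five days, probably because injured cells need differing recovery times. One thioesterase strain may finish in two nights, while another takes five days and proves far more viable. Slow strains can also survive poorly, so each has to be counted to its plateau.

We'll spread several dilutions on nonselective LB, incubate overnight at 37°C, and then keep the plates at room temperature, protected from drying. We'll mark new colonies daily through at least Saturday, stopping when every strain has had two days in a row without any. You'll receive final CFU per cell, with time to plateau listed separately.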